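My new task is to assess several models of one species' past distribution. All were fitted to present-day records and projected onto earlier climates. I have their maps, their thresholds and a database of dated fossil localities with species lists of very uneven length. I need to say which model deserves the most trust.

Fossil lists grow long where remains accumulate, survive and get studied, and those places may coincide with predicted habitat whether or not my species turns up. Excluding short lists could therefore cost me correct absences and missed presences alike, lowering specificity, the true skill statistic and AUC while lifting sensitivity and precision. That is not established generally, so I will compare predicted suitability at rich and poor localities within each class. Then I will rescore at every minimum from one species to about five, with thresholds unchanged. I am looking for a ranking that survives, even if discrimination declines.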